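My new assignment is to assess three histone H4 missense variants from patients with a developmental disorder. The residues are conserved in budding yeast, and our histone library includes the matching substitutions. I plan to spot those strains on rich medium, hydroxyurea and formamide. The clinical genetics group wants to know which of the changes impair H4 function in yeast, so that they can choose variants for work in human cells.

They will read my answer as a statement about an amino acid, but my plates would describe three freezer stocks. I need to connect the two.

My first thought is a quick plasmid retest. Yet some yeast H3/H4 alleles change behaviour on plasmids in a new host. Strong hydroxyurea and caffeine sensitivity disappears in one case or more, while several mutants do worse on formamide and even rich medium. The stocks might carry extra mutations, or copy number or host background might be responsible. If my two versions disagreed, I couldn't say which was right.

So I need fresh integrants.

1. I'll take a verified haploid with HHT2-HHF2 replaced by a marker.
2. In parallel strains, I'll integrate each variant cassette and a wild-type cassette there, using a different marker. That takes plasmid copy number out of the comparison.
3. I'll confirm the marker swap and run flanking PCR, then cross in the HHT1-HHF1 deletion.
4. I'll sequence several independent integrants per variant and spot them beside the matched wild type on all three media.
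5. I'll cross them and check that any defect segregates with the variant.

Could I use a library stock instead? I would first have to cross it to a known haploid of the same background lacking the same H3-H4 locus, dissect about 10 to 20 tetrads beside a control cross, and spot mutant and wild-type segregants. With normal spore viability and a phenotype that follows the marked allele, I could use those segregants. If most spores died whatever their genotype, or the phenotype separated from the allele, I'd be back to integrating.

Healthy-looking stocks need attention too, since a fresh integrant can show slow growth that its library strain lacks. With only three variants, I'll rebuild them all and send the clinicians the defects that follow the integrated alleles.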